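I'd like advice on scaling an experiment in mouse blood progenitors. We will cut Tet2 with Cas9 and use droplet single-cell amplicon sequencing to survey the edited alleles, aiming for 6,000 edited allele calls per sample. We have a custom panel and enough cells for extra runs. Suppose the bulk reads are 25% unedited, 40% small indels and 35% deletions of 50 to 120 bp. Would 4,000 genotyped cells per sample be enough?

It would be just enough if the single-cell assay called 75% of alleles edited, but all those long deletions make that a risky assumption. At a PDCD1 site with abundant long deletions in primary human T cells, Tapestri reports substantially less editing than bulk sequencing of the same population, and deletions longer than about 40 bp are scarcer in its calls. It isn't established that this carries over to your guide or mouse progenitors, so I would proceed as follows.

1. Draft the budget from the 40% of all bulk reads that carry small indels. With two alleles per cell, you need 6,000 / (2 × 0.40), or 7,500 genotyped cells. This is an uncalibrated figure that treats every long deletion as missed, so it may be more than you need.

2. Before the main experiment, take one edited pool and run it through both bulk and single-cell sequencing, with replicates so that you can see the scatter.

3. Plot indel lengths at Tet2 for each assay as fractions of all alleles, including unedited ones. Do this separately for any other target, since agreement elsewhere on the panel doesn't clear this site.

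4. If the histograms match, return to the bulk rate and your 4,000 cells. If the single-cell data fall short only among long deletions, by more than the scatter, your target is affected. Don't reject the guide on the lower single-cell rate alone.

5. If it is affected and your survey needs those deletions counted, try a redesigned amplicon and repeat the comparison to see whether it helps. Adding cells will give more edited calls while leaving the gap in place.

6. For an affected target, divide 6,000 by twice the pilot's single-cell edited-allele fraction, measured with the amplicon you will use, and order that many genotyped cells per sample.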